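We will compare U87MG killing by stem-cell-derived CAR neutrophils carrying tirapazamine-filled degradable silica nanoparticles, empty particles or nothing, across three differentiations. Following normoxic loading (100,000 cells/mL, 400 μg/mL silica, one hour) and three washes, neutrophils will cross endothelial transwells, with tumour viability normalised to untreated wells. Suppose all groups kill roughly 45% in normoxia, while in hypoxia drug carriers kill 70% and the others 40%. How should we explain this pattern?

Loading could injure, activate or slow the neutrophils, but a change large enough to explain the result should show in the controls. Drug carriers match unloaded cells in normoxia, in an assay requiring both migration and killing, and empty particles make no difference at either oxygen level. Loading also takes place in air, where oxygen keeps tirapazamine largely inactive. Hypoxia alone barely alters killing, from 45% to 40%, so the extra 30 percentage points require both drug and low oxygen, as expected when tirapazamine is reduced to DNA-damaging radicals. If this holds across the three differentiations, we will conclude that loaded neutrophils retain their own killing ability and deliver tirapazamine that adds hypoxia-selective killing.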